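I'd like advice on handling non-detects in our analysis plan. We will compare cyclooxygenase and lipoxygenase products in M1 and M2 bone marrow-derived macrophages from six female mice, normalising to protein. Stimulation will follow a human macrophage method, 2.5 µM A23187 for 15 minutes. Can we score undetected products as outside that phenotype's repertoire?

Sex differences often muddy these profiles, but all your donors are female.

My concern is that your zeros would depend on conditions optimised for something else. When those conditions ask too little of a system, low activity and no activity become indistinguishable. The yeast tethering complex CORVET looks dead on membranes that satisfy its cousin HOPS, yet works when given much more of one signalling lipid.

With your inherited stimulus, a product could fall just above detection in one phenotype and just below it in the other. You would then report it as exclusive when both can make it.

Settle the stimulus before the scoring. Ionophore can understate capacity in these cells, and sterile-filtered Staphylococcus aureus-conditioned medium can yield substantially more products, possibly by prolonging activation. Use one ready-made batch at 1% for 3 hours at 37 °C. Other groups' results are mixed, so check viability, run a cell-free blank and verify induction over 1% uninoculated broth in each phenotype. Report any remaining non-detects as below the detection limit under that stimulus.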